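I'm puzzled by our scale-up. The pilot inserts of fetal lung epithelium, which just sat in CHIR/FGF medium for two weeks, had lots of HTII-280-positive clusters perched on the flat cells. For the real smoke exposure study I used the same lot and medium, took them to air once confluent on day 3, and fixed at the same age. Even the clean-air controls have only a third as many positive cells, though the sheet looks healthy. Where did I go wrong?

My best bet is the day 3 airlift. In these fetal cultures the flat type I-like sheet forms first, and type II cells build up on top over the next week or so, more readily under medium. Your pilot had that time, whereas the study cells went to air before most clusters had formed. Low counts in the clean-air controls clear the smoke itself.

- Early airlift is likeliest. Keep the next inserts submerged for about 14 days, feeding both chambers every two days, then allow 7 to 14 days at air to mature junctions and surfactant production before exposure. Seven days of each is workable if time is short. Timing may vary by lot, so lift when counts level off.
- Scale-up may have changed seeding density or feeding. Match the pilot's cells and medium volume per square centimetre, along with its membrane and coating.
- Handling may be stripping the perched clusters. Pipette washes gently down the wall, and compare clean-air controls with incubator-only inserts to check for airflow damage. Take z-stacks so you count cells above the sheet.

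To settle it, seed one batch in triplicate and lift on day 3, day 7 or never, fixing all on day 14. Count HTII-280-positive cells per area as well as per nucleus, since proSP-C stains nearly all of these immature cells. If the day 3 lift is clearly worst, you have your fix. If the submerged inserts are poor too, look at seeding and fresh supplements.

Should clusters fade even after a late lift, keep the cultures submerged and drain them just for each exposure. Aim for around day 14, as submerged counts tend to fall by day 21.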